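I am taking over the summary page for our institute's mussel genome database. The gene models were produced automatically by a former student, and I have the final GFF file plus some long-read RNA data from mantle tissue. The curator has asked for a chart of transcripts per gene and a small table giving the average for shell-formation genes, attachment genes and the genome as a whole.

Visitors will quote these averages, so I should find out what the largest count means. Software can retain a fixed number of models and discard the rest. That is the suspected reason why salmon genes go no higher than ten in Ensembl release 112.

I will list how many mussel genes have one transcript, two, and so on, using the untouched file. A few stragglers at high values would let me publish ordinary averages. A hard stop with a crowded last category would suggest a limit, and I would search the mantle reads for extra isoforms of those genes.

Would it matter? If, hypothetically, a fifth of the shell genes hit the limit and lost three models each, their average would be 0.2 × 3 = 0.6 too low. The file reveals the fifth but never the three.

Given a limit, I will mark the chart's final column "this number or higher". All three table rows, including the whole genome, will show the percentage at the limit and the average of the remaining genes. A footnote will explain that leaving those genes out pushes the averages lower still.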